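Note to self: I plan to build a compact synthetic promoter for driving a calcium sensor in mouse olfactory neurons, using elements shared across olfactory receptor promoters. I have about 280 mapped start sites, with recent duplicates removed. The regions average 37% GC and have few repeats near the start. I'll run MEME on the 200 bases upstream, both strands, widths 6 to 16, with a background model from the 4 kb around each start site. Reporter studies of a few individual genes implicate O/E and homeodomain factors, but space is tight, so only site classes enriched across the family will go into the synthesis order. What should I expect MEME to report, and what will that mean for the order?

I have 280 windows of 200 bases, with duplicates removed and few repeats, so shared ancestry and transposons are unlikely to manufacture a motif. Small errors in start-site mapping should hardly matter in a window this wide. There is enough sequence to find a common, distinctive site.

The background model does more than correct for composition, because it also sets how much each match is worth. At 37% GC, an O/E site resembling TCCCNNGGGA is surprising, while a homeodomain core is cheap. TAAT should occur about four times per window across both strands by chance, and even TAATTA should appear in roughly one window in six. If I use a higher-order model, it will also learn common short AT-rich words from the surrounding DNA and discount them further. The promoters make up only a twentieth of that background, so their own contribution worries me little.

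The width range adds to this imbalance. It comfortably fits O/E, but the informative part of a homeodomain site sits at or below my minimum width, and its flanks may vary. MEME could miss it or blend it into a vague AT-rich motif, even if many copies are functional. Searching both strands suits these factors, though it blurs the distinction from TATA-like sequence. MEME also ignores distance from the start site, which could be the best evidence that a short word matters.

That makes my ordering rule the weak point. Absence from the MEME output would not establish a lack of enrichment, and dropping homeodomain sites on that basis could leave a compact promoter that barely works.

I expect a convincing O/E-like motif, some AT-rich or simple-sequence motifs, and no clean, significant homeodomain motif. I am fairly sure about O/E and only moderately sure about the miss. I will plan the order around O/E and reserve room for homeodomain sites, settling their inclusion with one direct test of a predefined homeodomain matrix for enrichment in these windows against GC-matched flanking windows before anything is synthesized.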